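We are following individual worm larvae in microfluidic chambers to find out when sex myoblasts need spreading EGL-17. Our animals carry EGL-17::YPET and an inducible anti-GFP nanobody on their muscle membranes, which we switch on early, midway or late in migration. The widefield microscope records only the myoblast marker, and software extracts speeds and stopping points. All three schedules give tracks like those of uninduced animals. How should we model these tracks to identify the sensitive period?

A model fitted now could report that no period is sensitive when you may never have reduced the ligand. Muscle-anchored nanobody can fail to retain EGL-17::YPET although it works on tagged Wnt, and your recordings cannot reveal that failure.

Take induced and uninduced larvae to a spinning disk and look for YPET on muscles near the source. If induction adds none, replace the nanobody with EGL-15(5A), the receptor isoform for this ligand. Begin with continuous expression from a single-copy myo-3 construct, because that is the established arrangement, and confirm that your YPET fusion collects on muscle. Roughly half the myoblasts should end up misplaced, usually short of their destination, so plan enough chambers for a mixed response.

Next, establish depletion by comparing ligand inside normally positioned myoblasts with that in controls of the same stage. Even cells that arrive should contain less. An inducible receptor is untested, so repeat the capture and depletion checks for each schedule, and examine muscle health. Only then compare speeds and stopping points.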